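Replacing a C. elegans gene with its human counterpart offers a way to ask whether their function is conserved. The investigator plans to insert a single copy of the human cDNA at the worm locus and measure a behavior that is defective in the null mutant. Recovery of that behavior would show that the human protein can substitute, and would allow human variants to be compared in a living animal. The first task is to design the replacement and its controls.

The sequences surrounding the cDNA can decide the outcome. Preserving the worm's promoter and 3′ UTR seems the most faithful choice, but such an allele can behave as a null even when it is correctly inserted and produces full-length mRNA. Human PTEN at daf-18 shows this in salt chemotaxis and tap responses, although it rescues at least partly in a different single-copy arrangement. The element responsible has not been isolated, so that entire arrangement is the default. For other genes, its success must be checked, and the native UTR remains appropriate where its regulation is essential or is being studied.

The finished locus contains, in order, the native promoter, GFP::T2A, the in-frame human coding sequence ending in a stop codon, the unc-54 3′ UTR, and a loxP-flanked cassette bearing neomycin resistance and pharyngeal GFP. It is made by cutting just downstream of the start codon and supplying homology arms of around 500 bp that flank the worm reading frame. The cassette is retained. A matched null is made with the same guide and arms but no human gene.

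The reference strain is then tested with wild type and null on a single day. For chemotaxis, a 50 mM NaCl plug establishes a gradient overnight, and 100–200 adults per plate move freely for 40 minutes. The index is (A−B)/(A+B), where A and B are the numbers in the salt and control zones. Plates serve as replicates.

When a verified, transcribed reference of another gene fails, its cDNA is overexpressed from an extrachromosomal array in the relevant tissue of the same null. Success justifies redesigning expression but does not ensure single-copy rescue. Failure calls for checking protein expression and then considering edits to conserved worm residues.

Variants come last. Establish clear reference rescue, then build them in the identical arrangement and compare them with the reference, including a known inactive variant that should match the null.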